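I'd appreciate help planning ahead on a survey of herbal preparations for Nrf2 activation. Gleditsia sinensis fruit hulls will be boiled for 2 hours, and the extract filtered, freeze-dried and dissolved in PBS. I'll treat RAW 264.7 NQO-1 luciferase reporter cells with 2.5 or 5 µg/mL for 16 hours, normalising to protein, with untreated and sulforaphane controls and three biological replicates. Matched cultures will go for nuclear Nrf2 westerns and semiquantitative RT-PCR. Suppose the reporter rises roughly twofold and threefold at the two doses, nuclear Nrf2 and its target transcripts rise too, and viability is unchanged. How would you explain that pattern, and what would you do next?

I first consider the dose, because these hulls contain membrane-active saponins. Even at a generous 20% of the extract and roughly 1,500 Da, they would reach only about 0.7 µM. Substantial damage is unlikely there, consistent with unchanged viability.

Could the extract work by generating reactive oxygen species? Its small molecules total at most roughly 15 µM, assuming 300 Da, and only a fraction will be redox-active. Any peroxide would form gradually while cells clear it within minutes to tens of minutes, so heavy oxidative stress seems unlikely. Mild oxidant signalling through Keap1 remains possible, but that would still be real Nrf2 activation.

Endotoxin survives boiling and could contribute in macrophages, since 0.01% contamination would give about 0.5 ng/mL. Nothing here points to it, however, and it should also provoke an easily detected TNF response.

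I would read the agreement between reporter, nuclear protein and transcripts as dose-dependent Nrf2 activation at nontoxic doses, and keep the extract as a hit. Next I would confirm dependence by Nrf2 knockdown, check endotoxin and TNF, and probe the mechanism with catalase and N-acetylcysteine, remembering that the latter also traps electrophiles. Then I would fractionate the extract, following reporter activity.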